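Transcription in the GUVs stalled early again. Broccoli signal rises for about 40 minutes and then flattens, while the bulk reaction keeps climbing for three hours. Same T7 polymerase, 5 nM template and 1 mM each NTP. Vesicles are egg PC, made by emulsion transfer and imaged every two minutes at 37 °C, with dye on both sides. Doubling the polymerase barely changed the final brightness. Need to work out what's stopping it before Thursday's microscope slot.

My first suspect is photobleaching or photodamage, assuming the bulk reaction isn't getting the same illumination. Next is NTP or magnesium loss from the vesicles. Either could give a plateau that ignores extra polymerase, whereas simple NTP consumption should also stop the bulk reaction at a similar yield.

1. Test the imaging first. Keep half a preparation dark at 37 °C and compare it with the repeatedly imaged half at two hours, or just move to a distant, unexposed field. If unexposed vesicles are brighter, reduce the light and image every ten minutes. Recovery after a few dark minutes also implicates the dye, because Broccoli bleaching is largely reversible.

2. Check for leakage. Emulsion transfer can leave oil and defects in the membrane. Put the full reaction buffer, magnesium and NTPs outside, matching osmolarity to within about 20 mOsm, and include DNase to suppress external transcription. If that rescues the signal, keep feeding and try fresh egg PC with 20 to 30 mol% cholesterol.

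3. Check whether dye is limiting. If entry is slow or dye was lost to the oil, RNA can keep accumulating after fluorescence levels off. Raise the dye about threefold on both sides. A higher plateau means you were measuring dye availability.

4. Consider damage during emulsification. Polymerase can denature at oil interfaces, although doubling it should then have helped. Oxidized lipid can also shorten its lifetime, so use fresh lipid and DTT, and add about 1 mg/mL BSA.

Before Thursday, run standard, externally fed and extra-dye vesicles in the dark, taking single readings at 40 minutes and three hours on any fluorescence microscope or cytometer. If the standard sample keeps rising, you only need gentler imaging. If none does, compare RNA at both times by RT-qPCR after removing the template, to confirm a real stall.

For the slot itself, include a red dextran inside to reveal focus drift, and seal the chamber against evaporation.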